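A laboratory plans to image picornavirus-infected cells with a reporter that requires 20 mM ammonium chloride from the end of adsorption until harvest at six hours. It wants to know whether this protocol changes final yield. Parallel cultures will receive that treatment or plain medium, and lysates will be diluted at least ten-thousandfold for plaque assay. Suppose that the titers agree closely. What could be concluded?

Drug carried into the plaque assay is the obvious concern, but the dilution makes it negligible. More interesting is the long exposure, since responses can fade under sustained challenge. Repeated mood-inducing film clips, for unknown reasons, keep shifting mood while losing their influence on choices. Similarly, continuous ammonium chloride can spare a yield that addition during exponential growth would sharply reduce.

This misleads only when a result from one schedule is extended to another, or to a claim that acidification is dispensable. Here the tested schedule is itself the subject. Any fading will also occur during imaging, and belongs in the answer.

Report the titer ratio with its confidence interval, and conclude that this protocol leaves final yield unchanged within those limits.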